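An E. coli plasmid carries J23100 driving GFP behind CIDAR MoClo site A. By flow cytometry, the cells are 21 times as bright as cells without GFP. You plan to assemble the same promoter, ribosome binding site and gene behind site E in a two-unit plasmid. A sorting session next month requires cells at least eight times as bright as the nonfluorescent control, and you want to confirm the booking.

**1. Most people would predict the same brightness from the same parts. Why is that unsafe?**

RNA polymerase contacts DNA upstream of the -35 box, where a minimal promoter has its assembly scar. Changing those four bases from A to E can weaken J23100 more than tenfold.

**2. Should you confirm the booking?**

Not before measuring. If brightness is B times autofluorescence and expression falls f-fold, expect 1 + (B - 1)/f. Even a tenfold fall gives 1 + 20/10 = 3, well below the required eight.

**3. How can you preserve the signal?**

Keep site A if possible. Otherwise, screen spacers, because one designed to be inert may shift expression as well. In the E construct, insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers that each carry 18 degenerate bases. Digest with DpnI and blunt-ligate. Measure about two 96-well plates of clones, comparing geometric means with the A construct. Retest and sequence the matches, then verify your choice in the final plasmid.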